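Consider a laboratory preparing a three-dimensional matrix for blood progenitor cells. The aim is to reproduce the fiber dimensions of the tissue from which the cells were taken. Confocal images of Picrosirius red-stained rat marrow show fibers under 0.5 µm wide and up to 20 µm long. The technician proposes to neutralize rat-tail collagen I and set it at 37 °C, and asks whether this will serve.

Compare the target's fiber dimensions with those of ordinary collagen first. Long, thick bundles, as in perimysium, call for crowding at 37 °C with 8 kDa polyethylene glycol at 100% fractional volume occupancy, since gelation at 4 °C tends to fall short. Larger versions of that polymer give smaller fibers, possibly owing to viscosity, and uncrowded gels give the smallest. Here the target is under 0.5 µm wide and at most 20 µm long, which plain collagen already resembles. The technician should proceed as proposed and confirm the dimensions by confocal reflectance.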